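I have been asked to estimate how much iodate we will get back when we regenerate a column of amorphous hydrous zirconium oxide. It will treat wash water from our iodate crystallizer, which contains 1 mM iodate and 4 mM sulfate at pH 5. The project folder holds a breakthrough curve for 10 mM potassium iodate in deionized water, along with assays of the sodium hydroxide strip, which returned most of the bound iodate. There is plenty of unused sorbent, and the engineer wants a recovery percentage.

Data like these arise because a strong, pure solution saturates a column quickly and is easy to assay. But the amount that resists stripping depends on how the column was loaded. Concentrated pure iodate can leave a tenth to a fifth behind. With dilute, sulfate-bearing water like ours, I expect much less uptake and nearly complete release.

Copying the folder's percentage would therefore probably understate recovery. Subtracting its residue per gram would be worse, since that could cancel our entire working load. A site that holds iodate stubbornly need not fill first, and sulfate may keep iodate off it altogether. I need a run under our own conditions.

1. I will load a weighed bed of fresh oxide with the wash water at pH 5, until effluent iodate settles at the feed concentration.
2. I will calculate uptake as q = Σ(C₀ − C)ΔV/m, where C₀ and C are feed and effluent concentrations, ΔV is fraction volume and m is sorbent mass. Negative terms stay in, because sulfate can push bound iodate back out.
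3. After a brief rinse, I will strip with 0.1 M NaOH until release is negligible. Recovery is the amount released divided by qm. If it falls short, I will measure iodine on the solid.
4. I will rinse and pass 0.1 M HCl until outlet and inlet pH match, since alkali alone leaves most of the capacity unrestored.
5. I will repeat for several cycles and report the first separately, because fresh oxide can return less even with sulfate present.

The explanation is less certain than the pattern, as dilution and sulfate could each be responsible. If we need to know, I can load at 1 and 10 mM iodate, each with and without sulfate, and strip all four identically. The engineer's figure will come from the wash water cycles.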